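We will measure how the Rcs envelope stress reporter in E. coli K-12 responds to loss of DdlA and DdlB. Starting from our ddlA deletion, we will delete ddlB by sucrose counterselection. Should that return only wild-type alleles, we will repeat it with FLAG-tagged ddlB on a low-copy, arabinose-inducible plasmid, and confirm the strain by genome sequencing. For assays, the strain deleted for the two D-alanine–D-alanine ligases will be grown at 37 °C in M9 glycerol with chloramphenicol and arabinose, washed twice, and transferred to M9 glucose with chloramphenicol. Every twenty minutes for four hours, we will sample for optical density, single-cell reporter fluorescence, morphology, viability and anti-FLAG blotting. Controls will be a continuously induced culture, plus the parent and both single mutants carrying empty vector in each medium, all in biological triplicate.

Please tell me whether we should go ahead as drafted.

The direct deletion will very probably return only wild-type alleles, because DdlA and DdlB together supply the D-alanyl-D-alanine needed for peptidoglycan. The draft anticipates this with a complemented strain, and sequencing should expose a retained copy of ddlB or a candidate suppressor.

A less obvious concern is that ddlB lies just upstream of ftsQAZ and contains promoters that contribute to their expression. Even an in-frame deletion could therefore disturb division and affect Rcs. However, the ddlB single mutant and the continuously induced culture carry the same lesion, so their morphology and fluorescence should reveal any such effect.

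The sugars also do more than switch the plasmid on and off. Moving from glycerol and arabinose to glucose changes growth rate and catabolite repression, either of which could shift fluorescence per cell. Running the parent and single mutants in each medium accounts for that. Chloramphenicol could burden translation even in resistant cells, but the empty-vector controls share the exposure. The FLAG tag might impair the ligase, in which case the induced culture would show poor growth or a raised baseline.

Timing is the least certain part. Glucose stops new synthesis without removing existing DdlB, and four hours in this medium allows perhaps three or four doublings of dilution. The response may therefore come late, but the blot, morphology and viability together should distinguish insufficient depletion from wall damage that leaves Rcs silent. Conversely, if cells lyse quickly, single-cell measurements every twenty minutes stand a good chance of catching induction beforehand, without the distortion of dividing fluorescence by a falling optical density.

Go ahead as drafted, expecting the plasmid-complemented strain to be the one you assay. The existing controls cover the plausible alternative explanations.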